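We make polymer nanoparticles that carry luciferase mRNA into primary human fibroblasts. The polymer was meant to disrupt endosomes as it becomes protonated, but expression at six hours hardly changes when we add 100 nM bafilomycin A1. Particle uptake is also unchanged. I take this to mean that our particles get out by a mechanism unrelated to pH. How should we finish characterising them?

First find out whether the treated endosomes were neutral. Pump inhibition can be incomplete, and a small pH drop might protonate enough polymer to release the mRNA. So far, your result argues only against a need for strong acidity. Support for this concern is sparse and inconsistent, so test it in your fibroblasts.

Label matching particles with pHrodo and follow internalised particles in live cells for all six hours, correcting for uptake and including untreated wells. Subtract the initial signal from both the bafilomycin and vehicle readings, then divide the first difference by the second. A value reliably above zero indicates remaining acidification. To express readings as pH, calibrate with ionophores in defined buffers.

Next, find the lowest ammonium chloride concentration that prevents the rise. Keep it present during delivery, alongside vehicle and bafilomycin wells. Use electroporated mRNA to check that the treatments spare expression, and titrate the cargo to establish sensitivity.

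Delivery that survives both treatments in demonstrably neutral endosomes supports your interpretation. Loss with ammonium chloride alone leaves protonation plausible but unproven, because the base also causes swelling and alters trafficking.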